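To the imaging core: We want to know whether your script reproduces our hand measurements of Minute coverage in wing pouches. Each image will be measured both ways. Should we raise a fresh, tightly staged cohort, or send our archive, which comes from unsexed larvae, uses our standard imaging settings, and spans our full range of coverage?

Reply: A mixed collection can mislead when the things being compared draw on different members of it. In growing pigs, for instance, a skull opening comes to frame different cortex, so labelled sites seem to vanish.

Your discs do contain such a mixture. Minute cells cover substantially less of the pouch in males, without detectably different border apoptosis, so comparisons between larvae need to stay within one sex.

Here, however, each image is compared with itself. A male disc contributes the same true coverage to both methods, so the sex ratio cannot differ between them. Send the archive as it is, and we'll plot script-minus-hand differences across the coverage range.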